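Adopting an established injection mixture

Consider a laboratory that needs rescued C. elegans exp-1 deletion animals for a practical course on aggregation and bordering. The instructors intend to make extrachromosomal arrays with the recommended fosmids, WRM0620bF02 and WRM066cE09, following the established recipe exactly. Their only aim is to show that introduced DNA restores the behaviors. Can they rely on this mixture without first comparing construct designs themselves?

A hurried attempt with only one of these clones would wrongly suggest that the defect cannot be rescued. Neither works effectively alone, and a compact GFP-tagged construct also fails. The complete mixture, however, gives effective and consistent rescue of both behaviors. Because the instructors are using the same gene, phenotype and kind of array, they need no preliminary comparison.

Together the clones cover 70 kb, including 26 kb upstream and 40 kb downstream of exp-1. This reaches far past the social behavior variant mapped a few kilobases downstream, within abts-3. Distant regulatory elements might contribute, as might protection from silencing. The pair also supplies extra genes and twice the fosmid DNA of either clone, so students should credit the whole mixture and should not call 70 kb a minimum.

Comparing one fosmid with a wider pair at matched dose becomes useful when asking whether the extra sequence matters, or when a compact construct fails for another well-supported gene.

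For this course, inject each fosmid at 10 ng/µL with Pelt-2::GFP at 4.5 ng/µL, establish lines, and have the class score them beside mutant and wild-type animals.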